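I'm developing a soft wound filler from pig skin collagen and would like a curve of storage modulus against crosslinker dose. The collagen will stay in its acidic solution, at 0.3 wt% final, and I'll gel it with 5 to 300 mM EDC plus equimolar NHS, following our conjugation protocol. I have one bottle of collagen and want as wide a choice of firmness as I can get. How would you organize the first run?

A curve like this comes from casting a separate gel at each dose and shearing it gently in a rheometer, so every point also reflects your chosen NHS:EDC ratio. In tilapia skin collagen set from acid, ratios of 1 and 0.5 yield less range and a less regular curve than 0.1. Whether pig collagen shares that preference is something to check, but I would start at 0.1.

For orientation, tilapia at that ratio runs from about 150 Pa at 22 mM EDC to 1,500 Pa at 100 mM. It is unstable at 10 mM and plateaus by 150 mM, so both ends of your series could waste material.

Combine ice-cold collagen with ice-cold EDC, NHS and NaCl in water, adding no neutralizing buffer. Set overnight at 25 °C and give six 40-minute PBS washes. After 24 hours, measure at 37 °C, confirming that storage modulus exceeds loss modulus.

Reserve enough collagen to try other ratios and concentrations should the span disappoint. Make the first run triplicates at final EDC/NHS levels of 22/2.2, 50/5 and 100/10 mM.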